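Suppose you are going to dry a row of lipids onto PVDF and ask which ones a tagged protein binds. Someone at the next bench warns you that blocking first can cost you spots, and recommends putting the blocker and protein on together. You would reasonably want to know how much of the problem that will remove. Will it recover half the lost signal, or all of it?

There is no general percentage I can give you. What you can expect on hand-spotted PVDF is clearer, more repeatable spots, including some that would be very faint or absent after pre-blocking, while your negative controls stay blank. That holds in PBS with Tween for pairs such as PI3P with G302 and phosphatidylglycerol with ROP6. It isn't a promise that every interaction will appear.

Notice, too, that we are comparing an hour of protein after blocking with an hour and a half of both together. Time could account for part of the improvement, though experience at the bench suggests it adds little.

Here is what you do. Make up fresh 3% BSA in PBS with 0.1% Tween 20, add protein to 1–5 µg/mL, and only then put in the dried membrane. Rock for 1.5 hours at room temperature, wash, and detect the tag. If spots are still weak, use more concentrated lipid, because signal rises until it saturates.

False positives remain possible either way. So make the combined step your default, and confirm anything new with liposome sedimentation.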